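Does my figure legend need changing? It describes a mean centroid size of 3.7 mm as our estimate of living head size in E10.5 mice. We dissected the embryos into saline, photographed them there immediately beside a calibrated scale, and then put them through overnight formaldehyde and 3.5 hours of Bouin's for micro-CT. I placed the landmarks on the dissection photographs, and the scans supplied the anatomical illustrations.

Keep 3.7 mm, and report it as a two-dimensional centroid size with its usual uncertainty. Correction matters when landmarks come from fixed heads. Bouin's can remove 26–27% of linear size, calling for division by 0.735 instead of a 10–20% allowance. Formaldehyde–glutaraldehyde removes around 2–8%, though shape may still suffer during scanning in air. Those amounts vary by lab, so check them against your photographs if you ever measure the fixed specimens. Your landmarks record freshly dissected embryos, and later processing cannot alter those images. Dividing would only inflate your answer.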